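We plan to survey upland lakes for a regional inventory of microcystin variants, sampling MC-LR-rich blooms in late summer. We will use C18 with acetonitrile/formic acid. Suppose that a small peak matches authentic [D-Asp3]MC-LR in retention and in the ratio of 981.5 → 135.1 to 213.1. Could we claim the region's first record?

Your claim would rest on matching a standard in a mixture of near relatives. A match excludes only compounds that behave differently, so a signal may belong partly or wholly to something else. In enzyme assays, the gel band attributed to lipid-bound LC3B protein can appear with no lipid attached, because a soluble intermediate migrates to the same spot.

Your peak could mislead in that way, putting a variant in the inventory that is scarcer than it seems, or absent.

MC-LR can be accompanied by dmAdda isomers, whose missing methyl is on the Adda backbone. They can coelute with your standard and give both fragments, so you could report only demethylated MC-LR, with the isomer unspecified.

To name it, quantify on 981.5 → 539.3 and require 375.2 at the same retention time, adding 599.4 for confirmation. Check separation from [Dha7]MC-LR, which also produces 539.3. Monitor the dmAdda counterparts at 553.3, 361.2 and 585.3. Claim the record when concentrations from 539.3 and 375.2 agree against your standard.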